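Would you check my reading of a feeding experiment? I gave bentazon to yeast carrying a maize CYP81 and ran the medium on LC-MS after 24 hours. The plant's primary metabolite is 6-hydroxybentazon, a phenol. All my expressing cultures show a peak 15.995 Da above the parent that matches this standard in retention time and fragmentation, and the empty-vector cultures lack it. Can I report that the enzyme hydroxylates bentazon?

Yes, you can. Day-long feeding can hide a hydroxylation product when it is a primary alcohol, typically formed at an aryl methyl group, because oxidation may continue through the aldehyde to the acid. Your product is a phenol and cannot follow that route, so the plant metabolite is the right target.

Integrate the peak in each replicate and present it with the standard and empty-vector traces. Your positive result demonstrates turnover without a second assay. You would need microsomes with quantified P450 only to report a specific activity.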